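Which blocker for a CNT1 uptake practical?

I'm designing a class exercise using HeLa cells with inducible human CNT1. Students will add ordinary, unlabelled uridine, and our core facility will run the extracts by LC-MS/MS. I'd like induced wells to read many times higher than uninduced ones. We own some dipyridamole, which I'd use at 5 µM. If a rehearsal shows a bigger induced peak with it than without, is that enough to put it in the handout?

No, you also need to see what it does to the uninduced peak. With unlabelled uridine in 293 cells carrying inducible human CNT3, that dose makes induced peaks about twice as large and control peaks almost four times as large. It would pass your test while cutting the ratio in half. One possible explanation is that blocking exit traps uridine in control cells, but the cause is unknown.

HeLa cells with CNT1 may or may not behave that way. In your rehearsal, run both induced and uninduced wells with and without dipyridamole, in replicate on one plate. Work out how many times each signal changes when the drug is added. If the control climbs by the greater factor, beyond well-to-well scatter, you have the same problem.

I'd also try 50 nM nitrobenzylthioinosine (NBMPR), added with the substrate, on both sets of wells. It gives about twentyfold separation in the CNT3 cells, only slightly ahead of using no blocker. Write the handout around whichever buffer gives your HeLa cells the best induced/uninduced ratio.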